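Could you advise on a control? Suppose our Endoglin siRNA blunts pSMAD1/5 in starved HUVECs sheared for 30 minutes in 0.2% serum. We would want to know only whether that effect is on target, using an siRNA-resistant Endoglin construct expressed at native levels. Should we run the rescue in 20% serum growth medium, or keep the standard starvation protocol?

Overexpression is the usual objection to a rescue, but native expression answers it.

Testing a ligand-gathering protein with little ligand around does catch my eye, because shortage can magnify its importance. That probably happens with Endoglin: in 20% serum, knockdown has no detectable effect at 30 minutes and raises pSMAD1/5 at 24 hours. Any claim about vessels would need those conditions.

Your question, however, is just which molecule's loss causes the blunting. However much low serum magnifies the effect, restoring Endoglin should repair it if it's on target, and leave it if it isn't. In rich medium, you would have no early deficit to repair.

Keep the standard protocol. Starve for four hours, shear for 30 minutes in 0.2% serum, and compare control cells, knockdown with empty vector, and knockdown with the resistant construct.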